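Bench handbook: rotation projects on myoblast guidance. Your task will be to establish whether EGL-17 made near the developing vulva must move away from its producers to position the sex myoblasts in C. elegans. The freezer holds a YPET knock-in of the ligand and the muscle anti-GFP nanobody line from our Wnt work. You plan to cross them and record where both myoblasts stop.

Myoblasts respond to the ligand that reaches them. This trap does not visibly capture EGL-17::YPET, so they stop normally despite needing dispersal.

1. Skip that cross, because phenotypes without capture say nothing about spread.
2. Express EGL-15(5a) in body wall muscle of egl-17::mNeonGreen worms, because the receptor collects ligand regardless of tag recognition.
3. Compare myoblast ligand with stage- and position-matched no-sink controls, because normal placement hides reduced exposure.
4. Score both cells after migration, planning for about half to be misplaced because depletion is partial.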